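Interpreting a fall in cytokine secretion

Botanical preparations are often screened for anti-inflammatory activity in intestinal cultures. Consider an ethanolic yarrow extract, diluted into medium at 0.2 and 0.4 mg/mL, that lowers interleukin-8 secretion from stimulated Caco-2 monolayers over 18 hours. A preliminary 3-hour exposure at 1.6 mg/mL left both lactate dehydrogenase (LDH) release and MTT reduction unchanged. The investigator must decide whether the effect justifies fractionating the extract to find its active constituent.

Injured cells may secrete less cytokine, so the decision depends on membrane integrity at 0.2 and 0.4 mg/mL after 18 hours. The preliminary test cannot establish this. An ethanolic extract may give a bell-shaped leakage curve, appearing benign at concentrations where it precipitates while damaging cells at four- to eightfold lower ones. The evidence for this behavior is narrow, and precipitation is only a likely cause. Each extract therefore needs its own examination.

The essential measure is to place the working doses inside a twofold series, run together and reaching about eightfold below the lowest. Here, 0.025 to 1.6 mg/mL is suitable, and the unused upper doses can go if wells are scarce. Dilute in ethanol and deliver equal volumes into medium. Provide vehicle and full-lysis controls.

Assess solubility in parallel mixtures without cells. Record absorbance, at 370 nm for flavonoids, on either side of a brief, low-speed centrifugation:

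Loss (%) = 100 × (before − after) / before

Increasing loss with dose indicates precipitation. Clarifying the medium does not make such doses trustworthy.

Measure LDH at 18 hours and at any other intended time, since prolonged exposure can shift damage to severalfold lower doses:

Release (%) = 100 × (treated − vehicle) / (lysis − vehicle)

Plot release against concentration and find the lowest failing dose, taking 10% as a conventional limit. Only tested doses below it qualify, however reassuring higher ones appear. If none qualifies, extend the series downward. Assay MTT on the same monolayers after washing, but give leakage priority, because MTT reduction can persist in recently damaged cultures.

Add extract to cell lysate to test for suppression of the LDH assay, remembering that a pass validates no untested dose. Lastly, repeat the cytokine experiment at qualifying doses and measure LDH in the same medium. Fractionation is supported if interleukin-8 still falls there. A fall confined to leaking cultures cannot be distinguished from injury.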